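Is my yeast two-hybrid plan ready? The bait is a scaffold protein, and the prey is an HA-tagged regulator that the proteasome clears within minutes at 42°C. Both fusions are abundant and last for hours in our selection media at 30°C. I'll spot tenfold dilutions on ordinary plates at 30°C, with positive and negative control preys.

A prey that can disappear so quickly is worth a pause, because this assay needs lasting proteins as well as binding. Tests with an added requirement miss real positives that fail it. When feeding triggers a partner's destruction, for instance, the plate itself can probably hide an interaction, and a proteasome inhibitor belongs in the agar.

That requires destruction to be running under the assay conditions. Yours takes a heat shock, and both fusions are stable in the media and at the temperature you'll use.

So go ahead with ordinary plates. Score after three days, and call an interaction if your pair outgrows the negative control under selection while matching it on the growth-control plate.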